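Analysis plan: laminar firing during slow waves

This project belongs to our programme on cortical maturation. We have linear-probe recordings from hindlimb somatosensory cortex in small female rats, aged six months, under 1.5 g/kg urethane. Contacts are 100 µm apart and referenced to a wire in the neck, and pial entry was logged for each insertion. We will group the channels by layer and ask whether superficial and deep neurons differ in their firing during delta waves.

Anchor each recording to the standard adult landmarks, assigning the delta reversal near 400 µm to layers II–III and the largest negative wave to layer V.

To find them, we will align channels to the pia and calculate the mean squared voltage at 0.5–3 Hz on each. The reversal is the power trough with simultaneous waves of opposite sign above and below it. We will then group the channels and compare firing rates during the waves.

These landmarks depend on strong synaptic sinks in the middle layers. They mislead in rats recorded at postnatal days 14–16, when layer thickness is already adult-like but those sinks are weak. A deep generator then dominates, giving a gradual reversal around 750–900 µm, in layers IV–V, and the greatest negativity in layer VI. Adult depths cannot be copied or shrunk for such animals.

Our rats were six months old, and their small body size does not imply immature currents. We will therefore apply the adult assignments without any age adjustment or separate calibration series.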